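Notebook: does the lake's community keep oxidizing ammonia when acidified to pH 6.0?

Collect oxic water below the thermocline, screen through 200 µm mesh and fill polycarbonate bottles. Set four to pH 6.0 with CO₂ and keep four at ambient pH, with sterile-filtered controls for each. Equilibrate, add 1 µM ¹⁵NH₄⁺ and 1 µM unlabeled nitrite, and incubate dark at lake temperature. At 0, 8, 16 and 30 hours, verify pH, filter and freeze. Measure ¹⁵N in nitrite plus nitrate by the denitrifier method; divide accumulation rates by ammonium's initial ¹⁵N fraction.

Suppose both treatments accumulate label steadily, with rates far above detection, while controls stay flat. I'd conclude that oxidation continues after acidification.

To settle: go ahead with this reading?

What reaches the mass spectrometer is nitrous oxide made from the sample's nitrite and nitrate, so we should consider how label could get there without ammonia oxidation. Contaminated tracer, or carryover of labeled ammonium during analysis, would give an offset already present at time zero. Abiotic conversion in solution should appear in the sterile controls at the matching pH. Neither explains a steady rise confined to live bottles.

Could oxidation have stopped while the signal kept climbing? The tracer goes in after equilibration, so there is no labeled product left from before acidification. A brief dying burst would level off over 30 hours. Escaping CO₂ could let the pH rebound and activity resume, but we check pH at every sampling. If acidification had shut the process down, we would expect a flat line or an early plateau.

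Other effects mainly hide signal. Nitrite can be lost when mildly acidic samples freeze, and regenerated ammonium dilutes the tracer, but both would tend to lower a rate that is already far above detection. Onward oxidation to nitrate costs us nothing, because we measure both products together.

The added ammonium may stimulate activity in a nutrient-poor lake, and CO₂ supplies carbon as well as acidity. Those matter if we claim natural rates or attribute a rate difference purely to pH. Likewise, cells sheltered in particles might do much of the work, but they are still members of this community. Our claim is only that oxidation continues.

I would go ahead with this reading as it stands. The risk of a false signal looks small, and I am confident that these results would show the community continuing to oxidize ammonia at pH 6.0 over the 30 hours tested.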